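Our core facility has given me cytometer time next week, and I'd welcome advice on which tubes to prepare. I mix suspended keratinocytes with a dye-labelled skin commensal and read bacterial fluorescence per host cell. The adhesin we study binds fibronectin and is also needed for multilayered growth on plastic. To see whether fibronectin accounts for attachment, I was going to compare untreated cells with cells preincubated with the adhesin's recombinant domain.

Your key tube should contain cells pretreated with an unrelated adhesin that covers the same fibronectin site. Multilayered growth hints that yours binds itself, so its domain might swap fibronectin sites for new bacterial footholds, with or without added zinc. Fluorescence could then barely move.

Keep both planned tubes, add a related nonbinding domain, and equalise protein molarities. Total fluorescence cannot distinguish one clump from scattered bacteria, so score clumping microscopically in every sample. Specific inhibition by the unrelated adhesin supports ligand sharing. Unchanged fluorescence with new clumps suggests bridging without establishing it.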